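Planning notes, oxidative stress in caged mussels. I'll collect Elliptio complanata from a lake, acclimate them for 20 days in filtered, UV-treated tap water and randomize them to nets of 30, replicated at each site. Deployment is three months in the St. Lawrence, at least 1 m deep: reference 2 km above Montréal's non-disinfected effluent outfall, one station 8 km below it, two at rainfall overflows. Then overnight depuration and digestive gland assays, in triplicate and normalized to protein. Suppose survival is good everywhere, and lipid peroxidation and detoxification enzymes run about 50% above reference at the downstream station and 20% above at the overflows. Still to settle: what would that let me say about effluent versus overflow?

In a river this large, effluent can travel as a narrow plume, so cages 8 km downstream could miss it. A miss, however, would leave those mussels resembling the reference, whereas the supposed result is a 50% rise in both damage and detoxification markers. Explaining that without effluent would require another substantial stressor peculiar to the station, which is less likely below a major outfall. Sitting at the plume's edge would mean that the response understates that in its core, leaving the observed ranking intact. Conductivity, ammonium or faecal indicators at the cages would document the exposure.

The two exposures also differ in timing. Effluent arrives continuously, while overflows discharge in pulses, and enzyme activity and lipid peroxidation can subside over days to weeks. A long dry spell before retrieval could therefore shrink the overflow response, and peaks after storms could exceed 20%. This limits claims about peak effects, but the measurement remains a fair description of the mussels' condition after that season's exposure. Discharge records would show how representative the retrieval date was. Overnight depuration is short and shared by all groups, so it is unlikely to create the difference.

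Provided the differences hold across replicate nets, the result supports the straightforward reading: mussels at the effluent station showed more oxidative stress and detoxification activity than those at the overflow sites, where the response was smaller. Common origin, randomization and good survival make stock differences and selective mortality poor explanations. Continuous effluent exposure would thus appear the stronger chronic stressor at these locations over these three months. The result would not show that effluent is 2.5 times as toxic as overflow water, since dilution and exposure duration differ, nor would it identify which chemicals or microbes were responsible.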